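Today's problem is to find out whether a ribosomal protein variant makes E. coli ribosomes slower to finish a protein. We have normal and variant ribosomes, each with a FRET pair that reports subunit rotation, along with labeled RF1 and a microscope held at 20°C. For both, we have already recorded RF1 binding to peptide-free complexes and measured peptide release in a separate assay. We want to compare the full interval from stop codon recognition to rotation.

You need a new recording, starting from ribosomes that still carry peptidyl-tRNA. A ribosome that has just terminated behaves as though it must undergo slow activation before rotating. Rebinding events skip that step. Adding your two measurements therefore gives a few seconds, when normal ribosomes with very short peptides need about 30. Peptide release contributes only half a second, and saturating RF3 cannot remove the delay.

So record for six minutes at 10 frames per second, with dyes lasting around 300 s. Leave out recycling factor, and separate each ribosome's first RF1 binding from its later ones. Titrate RF3, including zero, and fit the mean wait:

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3])

Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3. Fix k3 by timing rotation from productive binding of labeled RF3. For later bindings, drop 1/ka.

Match temperatures carefully, because activation takes under a second at 30°C. Its physical cause is unknown, so measure the variant's ka separately.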